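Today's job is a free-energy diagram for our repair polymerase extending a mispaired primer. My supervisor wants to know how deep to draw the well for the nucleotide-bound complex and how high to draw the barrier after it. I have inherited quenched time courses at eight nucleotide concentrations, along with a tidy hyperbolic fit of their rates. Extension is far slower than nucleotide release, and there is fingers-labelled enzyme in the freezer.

I should measure the net Kd directly before drawing anything. The well lies at ΔG = RT ln(Kd/[N]) for nucleotide concentration [N], and the rate midpoint could overstate Kd as much as tenfold or so despite fast release. That would misplace it by about 1.4 kcal/mol. If a second, loosely bound nucleotide is speeding chemistry, the fitted maximum would also give me the wrong barrier.

After checking the labelled enzyme's activity and fidelity, I'll titrate it on excess dideoxy-terminated DNA, starting well below the midpoint and correcting for dilution and inner-filter absorption. Stopped-flow binding and a release measurement should reproduce that value through Kd = Kground/(1 + kclose/kopen), which combines initial binding with closing and reopening.

Removing the hydroxyl can itself change binding, so I also need fluorescence and quench traces with the normal primer. I'll fit everything together, adding activation only if simpler schemes fail, and draw the diagram from well-constrained constants for the single-nucleotide path. The second site is only an inference from one enzyme and mismatch, so ours may not need it.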